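Psychologists who want to measure exploration count how often people pick the poorer of two options. But once the rewards are swapped, the poorer option is the old favourite, so a creature of habit scores as an adventurer. Any score fed by a second trait will single out whoever has most of that trait.

Now take a job from our own bench.

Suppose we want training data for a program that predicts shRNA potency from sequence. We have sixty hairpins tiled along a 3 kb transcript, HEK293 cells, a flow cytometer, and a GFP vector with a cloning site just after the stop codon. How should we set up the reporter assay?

Our hairpins differ in position as well as sequence, and we should ask whether the score registers both. We want residual fluorescence to mean poor silencing, as the psychologist wants poor choices to mean exploration. Position is our habit. For reasons still uncertain, inserts this long can understate knockdown, and sites remote from GFP tend to look weaker. The program would learn to blame innocent sequences.

Habit can be modelled, but our distance trend is too scattered to correct numerically. So don't trust one full-length reporter to rank fairly. Divide the transcript into overlapping fragments of about 400–650 bp, clone each directly after the stop codon, and score every hairpin on its own fragment, against that fragment's empty-vector control.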